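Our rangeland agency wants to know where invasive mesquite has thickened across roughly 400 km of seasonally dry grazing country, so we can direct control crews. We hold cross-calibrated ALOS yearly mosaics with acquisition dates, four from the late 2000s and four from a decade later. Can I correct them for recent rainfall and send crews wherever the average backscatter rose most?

That could send crews to a strip that was simply imaged after rain. A rainfall correction may not rescue you, since banding in these products can have little relation to measured wetness, likely in part because the supplier has already adjusted it.

Compare each early year with each late one, expressing change in linear power as percent per year on a hectare grid. Pixels sharing the same gap in days mark one combination of paths. Within a window about four paths wide, describe each combination by its 25th and 75th percentiles of change and its fraction of wooded pixels above the median for all pairs. Mark it if any measure is in the top or bottom tenth for that window. Step the window along by thirds, excluding ground from a pair when it is marked in a majority of windows.

Each year now has zero to four accepted pairs per pixel. Use those counts to weight the early and late means, then map the increase.

The thresholds were developed for woodland, so check against known mesquite expansion and unchanged paddocks. If all four later years were wetter, this screening will not reveal that bias.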